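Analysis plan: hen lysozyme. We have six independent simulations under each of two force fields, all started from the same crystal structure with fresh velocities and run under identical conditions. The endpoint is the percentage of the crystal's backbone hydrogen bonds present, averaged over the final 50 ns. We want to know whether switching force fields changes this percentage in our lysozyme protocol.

Reduce each run to one percentage, and treat the run as the independent unit. Successive frames are correlated, so counting them as observations would understate the uncertainty. Use the same hydrogen-bond distance and angle cutoffs throughout.

Compare the two sets with Welch's t-test: t = (mean₁ − mean₂)/√(s₁²/6 + s₂²/6), where s is the standard deviation across runs. Report the difference in percentage points with its 95% confidence interval. Plot all twelve values, check for drift or unfolding, and confirm that omitting any one run leaves the conclusion intact.

Scoring runs separately would be misleading for NOE violations, because those apply a bound to a nonlinear ensemble average, and the replicates must be pooled first. Our endpoint is a plain time average, so averaging equal-length runs gives exactly the pooled value. Likewise, a general ranking of force fields would require many proteins, several metrics and a mixed-effects model. Our question concerns this lysozyme protocol, for which scatter between runs is the relevant uncertainty. The ordinary two-sample comparison will therefore go ahead.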